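Dear student,

How can a protein be plentiful, correctly placed and properly paired, and yet leave a mouse nearly as ill as if it were missing? This can happen when both basic residues at a cleavage site are replaced. Perhaps the structure suffers, or perhaps some necessary cutting is prevented. Either way, the reassuring checks all stop short of asking whether the protein works.

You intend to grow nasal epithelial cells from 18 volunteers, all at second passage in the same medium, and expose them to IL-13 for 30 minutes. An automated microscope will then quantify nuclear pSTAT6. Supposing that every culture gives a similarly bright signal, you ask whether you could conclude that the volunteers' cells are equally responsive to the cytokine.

Your images, too, would show a protein in the right state and the right place, without showing it accomplishing anything. Failures beyond that point would be invisible, so you could call a weak responder normal and discard real variation. You could claim only that early signalling was similar.

There is a specific reason for caution. Human B cells carry donor-dependent amounts of a truncated IL-13Rα1, which still drives STAT6 phosphorylation but interferes with the response that follows. Different mixtures of the two receptors can give matching pSTAT6 and unequal gene induction. B cells are therefore best ranked by next-day CD23, over an untreated culture of the same age.

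I only suspect this in epithelium, and you will need an output suited to that tissue. Keep paired wells with and without IL-13, starting at 20 ng/mL, and measure CCL26 induction at about 24 hours. Repeat the extremes. If equally bright cultures differ reproducibly, rank the volunteers by induction and present the images as secondary evidence.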